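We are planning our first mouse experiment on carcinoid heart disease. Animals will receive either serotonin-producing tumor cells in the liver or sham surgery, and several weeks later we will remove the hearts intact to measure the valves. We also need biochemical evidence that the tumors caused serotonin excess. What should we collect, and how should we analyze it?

Make urinary serotonin, corrected for creatinine, your primary endpoint. The familiar patient marker, 5-HIAA, may barely move in mice whose right valves are plainly enlarged. Peripheral blood can also miss the excess, and a needle in the right ventricle could spoil your imaging.

Start with roughly ten animals per group, expecting about seven usable datasets. House them singly in metabolic cages for their last 24 hours and freeze the urine without delay. For analysis, thaw it, clear it for ten minutes at 2,000 × g and 4°C, and bring the pH to 2–3. Determine unconjugated serotonin on a C18 HPLC column with electrochemical detection, calibrating from 50 to 5,000 nM. Levels will be low, so work out sensitivity and dilution on sham urine beforehand.

Report ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] against concurrent shams. Relate it to tricuspid and pulmonary volumes, and make sure the left valves are unaffected.

The evidence comes from a single model, and other groups' findings are inconsistent. Run both analytes in a pilot to see whether the pattern holds for you.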